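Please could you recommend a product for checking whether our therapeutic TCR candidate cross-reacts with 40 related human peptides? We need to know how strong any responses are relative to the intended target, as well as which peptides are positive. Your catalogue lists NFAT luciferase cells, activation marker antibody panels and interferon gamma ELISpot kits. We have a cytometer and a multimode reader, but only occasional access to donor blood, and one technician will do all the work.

I'd recommend the NFAT luciferase cells. They give quantitative dose responses on your reader, need no blood and are manageable for one technician. You will need to introduce your TCR, ideally into a version lacking endogenous TCR and expressing CD8 if your candidate is class I restricted.

Use presenting cells with the relevant HLA, such as T2 for HLA-A2. Start with 50,000 of each cell type per well in white 96-well plates and read at six hours. Screen all 40 peptides in triplicate at 10 µM and 100 nM, with a target peptide curve, vehicle and an irrelevant peptide on every plate. Include TCR-negative reporters as a control.

Then titrate the positives alongside the target in eight tenfold steps from 10 µM, on three separate days. Report each EC50 relative to the target's, plus the maximum response. For weak peptides that never plateau, compare the concentrations needed to reach a fixed signal. Confirm hits with freshly synthesised, high-purity peptide, since traces of target peptide can mimic cross-reactivity.

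Save donor blood for interferon gamma ELISpot with TCR-transduced primary cells, which can detect responses that reporters miss. Test the hits and closest negatives, and include cells naturally expressing the source proteins. The antibody panels are a better choice only if you already have a TCR-expressing line and want to start immediately.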